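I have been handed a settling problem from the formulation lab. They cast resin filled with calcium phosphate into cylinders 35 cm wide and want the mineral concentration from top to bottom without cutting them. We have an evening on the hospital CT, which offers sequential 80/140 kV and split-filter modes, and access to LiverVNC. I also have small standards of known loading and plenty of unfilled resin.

Most people would scan the little standards, enter their ratio and let the software handle size. But its adjustment is built for iodine, whose ratio shifts more than calcium's, and my cylinders are as wide as an abdomen.

Which way would I be wrong? Reported over true concentration is roughly (R_true − 1)/(R_effective − 1), where R_effective is the adjusted ratio. Extra width can push the sequential ratio up, so overshooting would leave mineral in the subtracted image and cost me about 20%. It can push the split-filter ratio down, so the denominator could approach or cross zero and peg the image at either extreme. That behavior is known from just one system, so I need my own trend.

I will scan the standards inside 20 cm and 35 cm resin bodies in both modes and fit low-energy against high-energy HU. Then I will enter the 35 cm slope, turn the iodine beam-hardening correction off, choose fat and resin as bases, and calibrate enhancement against loading. After subtraction, every standard should match unfilled resin, which need not read zero. More dose would not cure a mismatch.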